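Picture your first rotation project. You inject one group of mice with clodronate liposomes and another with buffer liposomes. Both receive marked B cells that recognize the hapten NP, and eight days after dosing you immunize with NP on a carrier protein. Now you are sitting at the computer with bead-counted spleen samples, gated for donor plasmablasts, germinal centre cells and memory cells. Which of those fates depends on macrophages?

Every subset count is the size of the B cell pool multiplied by that subset's frequency. Clodronate can drastically reduce the pool despite your wait, so counts can suggest that all three fates failed. Evidence is limited and labs disagree, so measure your own totals. If they dropped, present that loss by itself, then compare each donor subset as a percentage of all B cells in the same spleen. Check unimmunized recipients too: if their donor numbers hold steady while host cells disappear, keep the counts.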